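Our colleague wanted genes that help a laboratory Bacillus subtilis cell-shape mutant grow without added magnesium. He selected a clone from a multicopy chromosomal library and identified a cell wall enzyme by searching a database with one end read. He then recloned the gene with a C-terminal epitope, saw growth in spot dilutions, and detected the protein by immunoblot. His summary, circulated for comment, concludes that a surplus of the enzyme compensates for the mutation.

The conclusion is premature. An end read places this gene near the vector, so its product may carry a plasmid-encoded extension. The epitope also extends the protein and could reproduce the same effect, which an immunoblot would not reveal.

He should sequence both joins, look for the natural stop codon, and translate any continuation into the backbone. He should then test the entire wild-type gene, tag-free and with its own regulatory sequences, in that vector, on plates shared with both earlier clones and empty vector. Only comparable growth would justify attributing rescue to surplus normal enzyme.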